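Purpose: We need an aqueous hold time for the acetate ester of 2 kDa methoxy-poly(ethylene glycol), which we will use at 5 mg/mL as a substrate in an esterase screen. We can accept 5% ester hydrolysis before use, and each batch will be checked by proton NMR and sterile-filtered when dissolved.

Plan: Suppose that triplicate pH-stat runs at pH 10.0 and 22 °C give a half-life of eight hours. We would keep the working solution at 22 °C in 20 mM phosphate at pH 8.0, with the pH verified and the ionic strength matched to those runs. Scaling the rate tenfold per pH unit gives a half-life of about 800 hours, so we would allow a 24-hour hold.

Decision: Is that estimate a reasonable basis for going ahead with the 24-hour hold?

A half-life of 800 hours means about 2.1% hydrolysis in 24 hours, and we would reach 5% at about 59 hours. If we start with essentially intact ester, the true rate would have to be roughly two and a half times our estimate before the hold failed.

The tenfold scaling assumes that hydroxide attack still dominates at pH 8. For an ordinary alkyl acetate it should, because acid catalysis and attack by water itself only compete at considerably lower pH. If either contributed to the rate at pH 10, we would be wrong to scale that part down, but both are far too slow to use up our margin. Temperature and ionic strength are matched, and the working pH is verified.

The stored solution does contain phosphate, which the pH-stat runs lack, and buffers can catalyse hydrolysis. To take us to 5%, however, 20 mM phosphate would have to outpace hydroxide at pH 8. That would be a real concern for an activated ester such as p-nitrophenyl acetate. Ours has a poor alkoxide leaving group, so we expect dilute phosphate to add very little.

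The pH-stat also replaces the base consumed, whereas our bottle relies on its buffer. At 5 mg/mL the ester is about 2.5 mM, so 2% hydrolysis releases only about 0.05 mM acid. The phosphate will absorb that easily, and any downward drift would slow the reaction. Carbon dioxide taken up at pH 10 could consume extra titrant, but that would make hydrolysis look faster and our estimate more cautious.

A day near neutral pH could allow microbes to grow and supply esterases, which sterile filtration addresses. The NMR check will reveal a batch that is already appreciably hydrolysed. We also have no reason to expect aggregation to change access to the ester between the two conditions, since this short PEG is freely soluble and carries no ionisable group.

We can be confident that the estimate is a reasonable basis, and we should go ahead with the 24-hour hold as planned.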